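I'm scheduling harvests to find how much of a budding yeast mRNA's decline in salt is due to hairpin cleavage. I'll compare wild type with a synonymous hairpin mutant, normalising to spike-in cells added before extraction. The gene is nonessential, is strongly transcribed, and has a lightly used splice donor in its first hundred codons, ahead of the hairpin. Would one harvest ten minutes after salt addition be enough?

Uneven RNA recovery would be most people's concern, and your spike-in handles that. The larger assumption is that your comparison strain differs only by something missing. A rewritten sequence can also gain a way of being destroyed, and that route may run on its own timetable.

Your substitutions might create an acceptor for that donor, probably feeding spliceosome-mediated decay. The mutant would then lose RNA that you would count as ordinary, cleavage-independent turnover, understating the nuclease's role. This kind of decay can pause after salt shock and resume within an hour, so ten minutes could make the allele look sound when it isn't.

Silent edits can replace one degradation signal with another, and the schedule must allow you to see that. First check the new sequence for acceptor motifs and avoid them. Add a strain lacking a few codons at the hairpin tip, with the frame and protein function preserved. Harvest before salt and at, say, 10, 30, 60 and 90 minutes, at moderate and severe concentrations. Follow full-length RNA and cleavage fragments by northern blot, and junctions by RT-PCR, using a nuclear exosome mutant to expose unstable products. If the substitution falls below the deletion, disable the donor in both and in wild type, and see whether the difference disappears. Calculate the contribution from an allele that gains no junctions.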